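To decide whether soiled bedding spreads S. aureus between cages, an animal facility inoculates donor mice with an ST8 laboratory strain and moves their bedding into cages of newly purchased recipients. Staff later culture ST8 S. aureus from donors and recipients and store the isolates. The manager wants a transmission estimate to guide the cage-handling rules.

Question 1. Why might the share of positive recipient cages misstate transmission?

Either group could have arrived carrying S. aureus. Residents of commercial mice can be ST8 and may block an incoming strain. Every animal could therefore test positive even though the laboratory strain neither established nor spread. Such residents are known from incidental observations at a single facility, so their local frequency needs checking.

Question 2. How should staff obtain the estimate?

They should sequence the spa repeats of several colonies from each animal and of the stock. Different types indicate other strains. With no arrival cultures, matching types need genome comparison or a validated strain marker. The estimate is the fraction of recipient cages with the confirmed strain, among those given bedding from confirmed donors. Failure to enter existing carriers does not show that bedding is safe for noncarriers.

Question 3. What would make a repeat easier to interpret?

Staff should take nasal and fecal cultures from each delivery, bank the isolates, and use carrier-free cages. Controls from the same delivery should receive clean bedding and remain negative.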